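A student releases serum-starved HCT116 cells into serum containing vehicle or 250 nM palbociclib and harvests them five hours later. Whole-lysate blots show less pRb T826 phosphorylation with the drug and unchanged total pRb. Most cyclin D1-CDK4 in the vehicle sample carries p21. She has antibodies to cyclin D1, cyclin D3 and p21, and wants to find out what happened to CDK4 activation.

**1. What should she expect from cyclin D1 and p21 immunoprecipitates?**

She should expect T172 phosphorylation and kinase activity to persist with cyclin D1 but decline with p21. Treatment apparently leaves active complexes without p21, and only the cyclin antibody recovers those. Their composition in vehicle cells is therefore a poor guide.

**2. Would unchanged cyclin D1-associated activity call for more drug?**

It would not. Her phospho-pRb to total pRb ratio already indicates cellular inhibition. Palbociclib binds reversibly and should wash off, so the beads reveal what the kinase can do once released from it.

**3. How should she measure and verify the difference?**

She should run all three precipitations from each lysate and report protein recovery, activity per CDK4, and phosphorylated over total CDK4, using the most acidic spot on two-dimensional gels. Roscovitine throughout stimulation checks that a cyclin-bound decrease is detectable. Because the p21-free pool is inferred from qualitative blots in one line, she should also deplete p21 and look for active cyclin D1 complexes in the supernatant.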